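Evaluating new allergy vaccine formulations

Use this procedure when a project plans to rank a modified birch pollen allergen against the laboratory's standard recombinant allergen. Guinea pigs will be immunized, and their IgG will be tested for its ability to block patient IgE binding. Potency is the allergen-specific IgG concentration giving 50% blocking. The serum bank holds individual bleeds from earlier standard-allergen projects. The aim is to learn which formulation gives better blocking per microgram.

1. **Immunize a new standard-allergen group in every comparison, using its original regimen.** Banked bleeds confound formulation with cohort. Rabbit cohorts on one viral-vectored malaria vaccine can differ two- to threefold in potency per microgram, even on retesting. Evidence is limited and the cause unknown. Guinea pigs and allergens are open cases requiring the same care.
2. **Randomize one delivery among both formulations and negative controls.** Keep the final-dose-to-bleed interval equal, so that timing favors neither. Base numbers on the spread of log potency and the smallest difference of interest.
3. **Assay everything together on balanced plates.** This keeps plate effects from resembling formulation effects. Derive one value per animal in specific IgG units, or a lower bound if blocking stays under 50%.
4. **Run banked bleeds as their own group.** Their earlier values check assay stability. Comparing them with the new standard group looks for a shift in our animals, though small groups may not reveal it.
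5. **Rank only the groups immunized together.** Decide from their potency ratio, its confidence interval and specific IgG levels, because good potency can accompany a weak response.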